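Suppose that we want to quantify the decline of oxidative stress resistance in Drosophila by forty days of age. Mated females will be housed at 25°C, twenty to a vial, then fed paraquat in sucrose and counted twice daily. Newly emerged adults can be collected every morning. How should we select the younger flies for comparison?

Selecting a reference means deciding when performance is greatest. The start of adult life is convenient, but animals may still be changing then. If resistance has yet to reach its height, the early gain cancels part of the later loss.

Were that true of these flies, a one-day-old reference would understate the decline. A swallowed stressor adds uncertainty, since appetite affects dose.

The nematode C. elegans gives grounds for caution. Its resistance to the oxidant juglone can peak around adult day 3, with day 1 animals faring worse than day 12 animals. The cause is unresolved and laboratories' findings are inconsistent, so this justifies a check in flies without predicting their curve. Pilot several ages, perhaps days 1, 3, 7, 14, 25 and 40, together on one paraquat preparation. Repeat with heat, which need not be eaten, and use each assay's observed peak as its reference.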